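Mitochondrial filtering is meant to clear damaged material out of single-nucleus RNA sequencing. I read that in tumors with dying regions, mitochondria-rich profiles can reflect the actual tissue and include many cancer cells. The routine cleanup then undercounts the very cells under investigation.

My other reading concerns genome models, where rare contacts between chromosomes get removed as noise. There are enough of them to govern chromosome placement, so their removal distorts the modeled nucleus. What links the two, I think, is that the rejects form a meaningful class which nobody examines.

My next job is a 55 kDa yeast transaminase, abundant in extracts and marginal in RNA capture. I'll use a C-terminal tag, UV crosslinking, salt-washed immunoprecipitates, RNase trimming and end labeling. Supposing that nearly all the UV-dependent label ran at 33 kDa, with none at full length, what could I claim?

My reflex would be to reject it on size alone, and that sort of rule always sacrifices the real cases that look wrong. "Contaminant" would be my version of "damage" or "noise". If the band were a minor transaminase form, I'd abandon a real binder. Precedent for binding subpopulations is slim, so I need direct evidence.

I'll blot the imaged membrane for the tag, look for a faint match at 33 kDa, and confirm that untagged cells give neither signal. Each species gets its own ratio of label to unsaturated tag signal.

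Even then, a band this fast could be made after lysis, and seeing it without UV wouldn't say otherwise. I'll test whether it builds up in incubated lysate, fades with protease inhibitors or disappears with an N-terminal tag. I can write "subpopulation" only if cleavage is excluded, and I still can't write "full-length protein doesn't bind", since its RNA might just be hard to label.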